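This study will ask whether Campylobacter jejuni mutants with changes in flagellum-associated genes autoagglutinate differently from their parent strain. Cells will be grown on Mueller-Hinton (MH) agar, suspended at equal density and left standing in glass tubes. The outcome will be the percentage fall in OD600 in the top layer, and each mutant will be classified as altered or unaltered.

The default comparison will use MH broth with 0.002% Tween-20 at about 24 hours, with parent and aflagellate controls. These conditions reliably reveal the partial defect of the cjridA mutant, while informal observations suggest that PBS, plain MH or waiting 48 hours conceals it. Because transfer to other mutants is unestablished, each will be piloted in all three media, using separate tubes at 2, 6, 24 and 48 hours. A plain medium will be kept if it shows a gap. Mutants showing none anywhere will be assessed by motility and microscopy before classification.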